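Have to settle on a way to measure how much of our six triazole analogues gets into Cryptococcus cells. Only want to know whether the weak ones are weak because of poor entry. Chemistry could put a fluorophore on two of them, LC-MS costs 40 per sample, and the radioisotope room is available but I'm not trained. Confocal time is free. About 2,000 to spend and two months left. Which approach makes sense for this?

Use LC-MS on the unlabelled compounds. It covers all six, whereas a fluorophore would change the very permeability you're asking about, and on only two of them. Radiolabelling would need custom synthesis and training that won't fit your budget or time.

You can afford 50 injections. I'd spend about 14 on standards and a pilot, then 18 on six compounds in biological triplicate and 18 on matching ice-cold, time-zero controls for surface binding, which matters with the capsule. Ask whether standards and method development are charged. If money is tight, pool extracts of compounds with different masses after incubation.

Start with about 10⁸ log-phase cells and 5 µM compound for 30 minutes in your MIC medium. Collect by rapid filtration, rinse briefly with cold buffer, and bead-beat in acetonitrile with an internal standard. Normalise to cell number, make standards in blank cell extract, and include a cell-free filter blank in the pilot.

If weak analogues accumulate as well as potent ones, entry is unlikely to be the problem, and target affinity is the next suspect, although totals include drug stuck in membranes. If they accumulate much less, it could be poor entry or efflux. MICs in an afr1 deletion strain are a cheap way to help separate those, and worth starting now. Should LC-MS prove too insensitive, compare whole-cell potency with cell-free Cyp51 inhibition through a collaborator.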